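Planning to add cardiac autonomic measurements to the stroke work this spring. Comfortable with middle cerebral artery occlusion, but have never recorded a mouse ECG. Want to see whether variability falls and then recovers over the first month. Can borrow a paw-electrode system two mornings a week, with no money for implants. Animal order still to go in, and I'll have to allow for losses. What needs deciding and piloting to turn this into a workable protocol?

The main thing to establish is whether paw recordings are repeatable and still usable after stroke, when a weak forelimb may make poor contact. Pilot that before placing the full order.

Habituate about six mice over three sessions, then record each on three mornings. Keep them warm, allow ten minutes to settle and record for ten to fifteen, sampling at 2 kHz if available. Then try three or four after occlusion. If contact fails, limb electrodes under light isoflurane are a fallback, although anaesthesia blunts variability.

Restrained C57BL/6 mice can have little variability to lose. This varies between labs and may not limit a stroke study, so check by adding a few C57BL/6 × 129 F1 hybrids to the pilot. Consider switching only if their baseline is severalfold higher and their infarcts and survival are acceptable.

For the study, randomise to stroke or sham, with two baselines and recordings on days 3, 7, 14, 21 and 28. Monday surgery fits Monday and Thursday recordings. Expect about eight mice per morning, so stagger cohorts with both groups in each.

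Choose one primary outcome, such as RMSSD, and always report heart rate alongside it. Average several quiet segments of fixed length, say 30 seconds, checking beats blind. Fix occlusion side, duration and exclusion criteria beforehand, and log temperature and weight, since cooling and poor intake alter variability.

Calculate numbers from the pilot variance. As a provisional budget, twelve completers per group means about eighteen stroke mice at 30% loss and thirteen shams, plus pilots. Plot individual trajectories, because losing the sickest mice can look like recovery.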